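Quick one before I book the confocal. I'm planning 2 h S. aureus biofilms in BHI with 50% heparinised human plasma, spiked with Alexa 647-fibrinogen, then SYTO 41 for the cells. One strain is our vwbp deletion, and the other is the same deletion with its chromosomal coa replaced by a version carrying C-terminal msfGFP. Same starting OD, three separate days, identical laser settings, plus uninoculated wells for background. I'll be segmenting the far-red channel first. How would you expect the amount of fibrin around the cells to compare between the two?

S. aureus makes fibrin using two secreted proteins, Coa and vWbp, which bind prothrombin and switch it on without cleaving it. The resulting complex converts fibrinogen to fibrin and is largely insensitive to heparin, while the heparin keeps ordinary clotting quiet. With vwbp deleted in both strains, fibrin formation depends essentially on Coa, so your comparison comes down to whether the tagged protein works as well as the native one.

A roughly 27 kDa tag could matter if it sat at the end that does the activating. However, Coa grips prothrombin through its N-terminal domains and inserts its first few residues into the activation pocket. An N-terminal extension would therefore be a real worry, but your msfGFP is hundreds of residues away, beyond the fibrinogen-binding repeats, and that region isn't needed for activation. The signal peptide and the N-terminus exposed after its removal are unchanged. Superfolder GFP also generally tolerates Sec export well, and the monomeric form has little tendency to cluster its partner. With the gene at its own locus, expression should be similar too.

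So I'd expect about the same amount of fibrin around the cells in both strains. Each should show bright far-red coats around the bacterial clusters, probably with some strands extending outwards, while the uninoculated wells show mainly diffuse labelled fibrinogen. Both will probably have less extended network than a strain that still makes vWbp.

Segmenting far-red first is fine, since GFP won't contribute appreciably there. Use one threshold for both strains, subtract the uninoculated background, and express fibrin volume or integrated intensity per SYTO 41 cell volume. Average the fields within each day and treat the three days as your replicates. The tagged-to-untagged ratio should be close to one, within day-to-day scatter, so go ahead and book the confocal.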